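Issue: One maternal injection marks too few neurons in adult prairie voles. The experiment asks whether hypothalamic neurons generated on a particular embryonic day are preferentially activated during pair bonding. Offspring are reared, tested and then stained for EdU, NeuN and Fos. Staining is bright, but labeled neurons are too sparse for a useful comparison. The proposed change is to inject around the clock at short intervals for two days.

Add injections only as far as pilot litters show that pups can be delivered and reared. Spacing doses to catch every dividing cell can leave no adults to test. In ICR mice given 15 mg/kg, a four-hour interval is workable on one embryonic day and almost uniformly fatal to litters on the next, when a six-hour interval permits survival.

1. Divide the two days into 24-hour windows, using different, proven mothers for each.
2. Try four injections six hours apart. This comes from mice, so both dose and timing need checking in voles.
3. Tally stillbirths, abandonment and weaned young separately for each window. Success on one day does not clear the other.
4. If losses are high, cut the number of injections and lengthen the interval. Lowering only the dose may fail, because the roles of EdU and handling are unresolved.
5. Compare newborn labeling with that from one injection to confirm a worthwhile gain.

For adult coverage, use (EdU-positive, NeuN-positive cells) / (all NeuN-positive cells) at several levels of the target region. An unlabeled neuron may still have been born within the window.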